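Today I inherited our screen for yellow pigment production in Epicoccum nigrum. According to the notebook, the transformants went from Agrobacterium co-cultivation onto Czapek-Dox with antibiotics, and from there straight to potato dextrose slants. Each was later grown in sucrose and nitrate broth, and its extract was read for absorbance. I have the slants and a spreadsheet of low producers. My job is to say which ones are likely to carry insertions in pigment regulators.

My first impulse is to start with the lowest readings, but a culture that barely grew would give exactly those. Can I count on growth because they were selected on Czapek-Dox? I cannot, since they shared those plates with bacteria and untransformed mycelium that might have fed them. I have no proof of such feeding, but nothing in the notebook shows them growing alone on minimal medium either.

Would a handful matter? Their share of hits is f × p / h, meaning collection frequency times chance of scoring, over hit rate. A starving strain almost always scores. If I suppose a frequency of 0.3% and a hit rate of 3%, that is a tenth of my spreadsheet, probably toward the extreme end. I need the real number.

I will begin by taking a single spore of every hit onto rich medium, checking for bacteria, and washing the next crop of spores so that nutrients do not travel with them.

Then I will spot matched spore counts on potato dextrose agar, Czapek-Dox without antibiotics, and the screening medium set with agar. Each strain, including the parent, gets its own plates. In about a week I can record colony width and density. I will also run minimal plates with sucrose, glycerol, ethanol or an organic acid as the only carbon source.

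Anything healthy only on rich agar becomes a candidate auxotroph. Strains sickly everywhere go under general defects, and those failing on particular carbon sources go under utilization defects.

Candidates will get amino acid, vitamin and nucleobase mixtures, then the separate ingredients of whichever mixture works. Swapping nitrate for ammonium will expose assimilation defects. I must not name a biosynthetic gene from weak growth, because peroxisome mutants can mimic that pattern.

Last, I will weigh mycelium from the screening broth and ask whether supplements bring back both mass and color. My report will count each class and favor pale strains that grow normally, with complementation or a fresh deletion needed to establish each gene.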